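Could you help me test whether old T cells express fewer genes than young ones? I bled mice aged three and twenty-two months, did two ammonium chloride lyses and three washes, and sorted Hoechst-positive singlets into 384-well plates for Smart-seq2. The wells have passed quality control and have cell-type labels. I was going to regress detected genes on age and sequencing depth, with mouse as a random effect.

Measure globin before fitting that model. A Hoechst gate confirms a nucleus but cannot exclude an accompanying red cell or reticulocyte. Their transcripts consume reads, so fewer genes may be detected at the same total depth. Uneven carryover could therefore look like ageing. Even after your cleanup, allow for roughly 40% of wells being affected, some severely, although evidence for that figure is thin.

1. For every well, average log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Record globin's share of total counts too.
2. Draw histograms of the score and each gene. If the genes rise together in separate peaks, define tiers at the valleys. Otherwise, leave the score continuous.
3. Keep clearly identified T cells with adequate non-globin depth.
4. Tabulate tiers by mouse, plate and age. If tier and age nearly coincide, regression cannot reliably separate them.
5. Fit detected genes ~ age + log(depth) + tier + (1 | mouse), with tier categorical.
6. Repeat the age comparison in globin-free wells. A similar effect there argues against carryover as the explanation.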